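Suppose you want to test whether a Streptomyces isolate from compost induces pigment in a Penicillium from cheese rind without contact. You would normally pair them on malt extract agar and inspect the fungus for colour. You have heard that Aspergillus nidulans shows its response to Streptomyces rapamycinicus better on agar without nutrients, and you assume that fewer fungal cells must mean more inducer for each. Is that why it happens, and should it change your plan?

Question 1. What happens in the Aspergillus pair, and does the dose per cell explain it?

S. rapamycinicus releases polaramycin B, which makes A. nidulans produce yellow pigment. On nutrient-free agar, the thin mycelium turns visibly yellow on the side facing the bacterium before they meet. Colour seems much harder to discern in dense growth on minimal agar, though the comparison is only qualitative. Your explanation is possible but unproven. Thick growth might instead conceal the pigment, or nutrients might alter either partner. For that pair, you would use nutrient-free agar with separate food plugs whatever the cause.

Question 2. How should you test the compost isolate and the Penicillium?

A blank malt plate alone might mean a hidden response. The advantage of nutrient-free agar is not established for other pairs, so run replicates of both formats side by side.

Prepare agar containing only 0.52 g KCl, 0.815 g KH₂PO₄ and 1.045 g K₂HPO₄ per litre, and cut two 15 mm wells opposite each other. Fill one with an agar that supports your fungus and the other with M79 agar for the bacterium. Borrow the Aspergillus conditions as a starting point: 1 µL of spores per plug, at 5 × 10⁶/mL for the fungus and 5 × 10⁸/mL for the bacterium, followed by seven days at 30°C. Lower the temperature for both formats if your Penicillium requires it. Give each format its own fungus-only control, since either medium might cause colour by itself.

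Question 3. What would each outcome lead you to do?

Count only colour that precedes contact and is missing from the matching control. Rule out unseen contact by enclosing the bacterium in dialysis tubing, allowing for a fainter response. If neither format colours, test concentrated bacterial extract against a medium-only extract before concluding that no signal diffuses. If malt agar shows clear induction, keep it. If only the plug plates show induction, switch to them.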